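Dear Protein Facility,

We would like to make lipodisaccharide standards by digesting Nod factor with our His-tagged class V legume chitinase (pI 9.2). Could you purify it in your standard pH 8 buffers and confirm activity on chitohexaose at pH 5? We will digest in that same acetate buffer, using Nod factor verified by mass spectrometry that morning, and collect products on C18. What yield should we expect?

Dear colleagues,

Most people would first fear a degraded substrate, but your same-day mass check covers that.

Our concern is that conditions accepted for one reaction are being lent to another. Reactions have their own working ranges, so the quality check can sit comfortably within its range while the real job falls outside. An antibody to the cell-death protein BAK, for instance, blocks the human form after incubation on ice but needs warmth to block the slower-binding mouse form.

Here, a batch could pass on chitohexaose and give you no detectable product, leading you to discard a usable enzyme. One basic class V chitinase shows that split, possibly because of assay pH or instability near its pI. We can't promise that yours matches it, so the yield needs a pilot.

We propose extracting and eluting at pH 7.5, immediately adding an equal volume of glycerol, and adjusting to pH 7.0. Please collect it fresh and leave it undialysed, as strong dilution will lower the imidazole. Use 0.25 µg/mL enzyme and 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA. After 12 hours at 37 °C, extract with butanol and confirm the lipodisaccharide by mass spectrometry before scaling up.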